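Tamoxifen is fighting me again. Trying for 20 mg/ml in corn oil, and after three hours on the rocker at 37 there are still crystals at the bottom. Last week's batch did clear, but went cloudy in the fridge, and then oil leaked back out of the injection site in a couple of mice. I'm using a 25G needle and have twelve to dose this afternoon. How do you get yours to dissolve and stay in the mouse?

It probably just needs more vigorous mixing, as rocking barely moves oil and 20 mg/ml often takes overnight. For this afternoon, vortex hard and bath sonicate for 15 to 30 minutes at about 37°C, protected from light. If crystals persist, try 55°C for 10 to 15 minutes with vortexing. Check that you have the free base, because the citrate dissolves poorly in oil.

Failing that, start afresh with 60 mg in 0.3 ml of warm absolute ethanol, then mix in 2.7 ml of warm oil. Evaporate the ethanol in a vacuum concentrator, or keep it if your protocol allows and match the vehicle controls. That covers twelve 100 µl doses with plenty spare.

Clouding in the fridge is usually just precipitation. Rewarm until completely clear, and don't inject it if crystals remain. Next time, shake it overnight at 37°C and freeze single-use aliquots at −20°C.

Your 25G needle is fine. Assuming you're dosing intraperitoneally, leaks usually mean shallow placement or quick withdrawal. Use body-temperature oil in a Luer-lock syringe, go about 5 mm into the lower abdomen, and inject roughly 100 µl slowly. Wait ten seconds, rotate the needle as you withdraw, and alternate sides daily. Note any leaks so you can check recombination, and house controls separately because leaked tamoxifen can dose cagemates.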